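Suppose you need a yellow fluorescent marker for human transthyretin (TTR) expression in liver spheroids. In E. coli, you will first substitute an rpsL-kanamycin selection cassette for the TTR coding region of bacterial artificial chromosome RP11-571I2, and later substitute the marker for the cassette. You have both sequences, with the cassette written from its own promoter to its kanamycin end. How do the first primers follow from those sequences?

Primer tails determine where recombination occurs, while their cassette-binding ends determine direction. Following the gene seems natural, but at TTR in RP11-571I2 that design fails and the opposite one gives stable clones, for reasons unknown. The kanamycin end therefore belongs upstream.

Call the 50 sense-strand bases before the start codon U, and the 50 after the stop codon D. Written 5′ to 3′:

Forward = U + reverse complement of the cassette's last 24 bases.

Reverse = reverse complement of D + the cassette's first 24 bases.

Order these, and keep clones passing junction PCR and, after retransformation and regrowth, restriction and streptomycin-sensitivity checks.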